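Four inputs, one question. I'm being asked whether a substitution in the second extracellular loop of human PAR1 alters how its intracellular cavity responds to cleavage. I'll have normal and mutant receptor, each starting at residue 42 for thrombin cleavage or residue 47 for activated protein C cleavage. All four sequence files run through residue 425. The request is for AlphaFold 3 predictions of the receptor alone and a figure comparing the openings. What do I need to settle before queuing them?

I need to know where the C-terminal tail lands. AlphaFold 3 frequently tucks this disordered stretch of human PAR1 into the G protein and arrestin cavity when no partner is present. A script that reads only helix positions would treat filled and empty cavities alike.

First, I'll make about 25 models of each of the four forms, display every residue, and count the models with tail in the cavity. If the count is zero, the tail stays and I look again in the final set.

Second, if I find insertion, I'll end the inputs at residue 390 and repeat the same seeds. That keeps helix 8, the short one after the seventh membrane helix. I must confirm that it still folds and that moving the endpoint by a few residues gives similar results. These have to be new predictions, because removing atoms from an existing file leaves every remaining distance unchanged.

Third, I'll measure between the alpha carbons of residues 200 and 314, and of 290 and 375. Those are full-length numbers, so I need to correct for each starting residue. For each form, I'll overlay the distributions with and without the tail and compare the share of narrow models. The tail probably moves the helices, though in some forms it might only occupy space that was already there. For orientation, tailless normal PAR1 comes out wide after thrombin cleavage and tends to be narrow after activated protein C cleavage.

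Fourth, I'll choose the input. A shift in even one form means that all four get the same cut. The legend will then describe the shift and say that any real tail contacts were discarded too. If the distributions agree, and continue to agree at full size, I can use either input.

The figure will use 100 models per form, from 20 seeds of five. Model frequencies aren't equilibrium populations, so I'll present differences as ideas to test at the bench. The four small runs with tails go into the queue first.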